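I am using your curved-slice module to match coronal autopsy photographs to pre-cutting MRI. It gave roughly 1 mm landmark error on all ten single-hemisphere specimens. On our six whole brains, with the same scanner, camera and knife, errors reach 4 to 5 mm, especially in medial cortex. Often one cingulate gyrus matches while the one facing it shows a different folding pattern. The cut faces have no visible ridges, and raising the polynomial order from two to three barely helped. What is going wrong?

Most likely the hemispheres shifted relative to each other between scanning and cutting. They are only loosely tethered, so one can slide front to back while the interhemispheric fissure opens or closes, and a flat cut then passes through different anatomical levels on each side. In MRI space, that surface has a step at the fissure. A low-order polynomial cannot follow a step, so it matches one cingulate at the other's expense.

Treat each whole brain as two single hemispheres. Mask the photographs and MRI volume into left and right, dividing the callosum at the midline, and register each side independently. Start rigid, then affine, then return to order two. Finish by optimizing in-plane and through-plane displacements together at sparse control points, since in-plane warping cannot fix wrong depth. Allow roughly 7 mm through-plane, as a 3 mm cap can be too tight. Exclude the brainstem and cerebellum, which also move separately.

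Try your worst slab first. If both halves fall to about 1 mm error at different levels or tilts, you have the answer. The offset should be similar or change gradually in neighboring slabs, so you can initialize them from that fit. If one half still fits poorly, check whether its mask includes the opposite medial wall, then restart from a few manual landmarks.

Blend the two finished transforms across a narrow midline band so blocks spanning it have no seam. Check that both cingulates still match and the mapping does not fold, and treat callosal and other midline coordinates as less certain. For future brains, scan and cut in the same cradle or agar block, or hemisect before scanning.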